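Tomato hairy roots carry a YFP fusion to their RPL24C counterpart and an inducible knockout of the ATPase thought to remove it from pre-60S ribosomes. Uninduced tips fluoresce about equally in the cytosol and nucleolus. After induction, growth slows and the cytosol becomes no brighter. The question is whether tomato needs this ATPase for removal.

The cytosol was bright before induction. That signal combines free and ribosome-bound protein, so retention can increase while brightness stays level or falls, as it does in Arabidopsis.

Switch to a normally nucleolar factor expected to leave only after RPL24C. Try the tomato NOG1-1 counterpart with N-terminal YFP, first checking that its cytosolic baseline is low, since its suitability in tomato is an assumption. Score increased background-subtracted cytosolic intensity against identically imaged controls. Confirm retention of both proteins by mass spectrometry of cytosolic 60S fractions.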